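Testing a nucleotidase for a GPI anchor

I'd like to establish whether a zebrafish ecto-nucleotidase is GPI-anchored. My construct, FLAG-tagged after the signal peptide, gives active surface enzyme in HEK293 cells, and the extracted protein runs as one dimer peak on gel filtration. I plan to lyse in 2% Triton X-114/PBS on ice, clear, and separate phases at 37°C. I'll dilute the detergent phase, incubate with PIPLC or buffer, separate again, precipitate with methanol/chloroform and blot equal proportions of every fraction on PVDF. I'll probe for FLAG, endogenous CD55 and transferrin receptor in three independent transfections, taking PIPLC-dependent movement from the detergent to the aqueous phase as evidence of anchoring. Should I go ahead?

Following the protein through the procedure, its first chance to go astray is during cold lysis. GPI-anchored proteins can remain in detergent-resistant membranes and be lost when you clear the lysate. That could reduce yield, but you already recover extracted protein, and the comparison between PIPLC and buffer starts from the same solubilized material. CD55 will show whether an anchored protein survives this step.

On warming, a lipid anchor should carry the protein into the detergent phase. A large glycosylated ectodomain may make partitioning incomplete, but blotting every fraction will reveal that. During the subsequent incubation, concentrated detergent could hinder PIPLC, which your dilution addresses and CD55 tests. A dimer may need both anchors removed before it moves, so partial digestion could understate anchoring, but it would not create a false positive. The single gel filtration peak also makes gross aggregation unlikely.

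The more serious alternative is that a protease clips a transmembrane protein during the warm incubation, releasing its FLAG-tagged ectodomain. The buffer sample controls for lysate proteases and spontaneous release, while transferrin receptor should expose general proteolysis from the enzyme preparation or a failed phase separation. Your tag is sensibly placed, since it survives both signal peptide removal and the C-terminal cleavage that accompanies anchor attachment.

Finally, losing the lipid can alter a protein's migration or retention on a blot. Which fraction would that affect? PVDF holds protein largely through hydrophobic contacts, so the cleaved form may bind less well, and the aqueous gain could be much smaller than the detergent loss. Insisting that the two balance could make you overlook a real anchor. Loss from the detergent phase relative to the buffer sample is the safer measure, with transferrin receptor guarding against general loss or proteolysis.

Is there any reason to distrust the native separation itself? It can mislead with misfolded, aggregated proteins, which may bury their lipid and stay aqueous without any enzyme. Your protein reaches the surface, is active and runs as one dimer peak after extraction, so it appears folded and dispersed, and there is no reason to denature it first.

I would go ahead as planned, judging cleavage mainly by depletion of the detergent phase. If FLAG and CD55 leave that phase with PIPLC while transferrin receptor stays put, the enzyme is very likely GPI-anchored in HEK293 cells. A negative result would be less decisive, because some anchors resist PIPLC.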